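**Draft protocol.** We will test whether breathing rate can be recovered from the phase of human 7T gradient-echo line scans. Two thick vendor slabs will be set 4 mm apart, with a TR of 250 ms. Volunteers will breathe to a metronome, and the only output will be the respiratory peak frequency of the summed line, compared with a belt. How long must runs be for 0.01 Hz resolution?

**Comments.** A small gap between thick slabs usually passes signal from a wider strip than shown, because suppression tapers off slowly. That corrupts results that assign signal to a location, such as laminar profiles. Your line will probably be broad too, but the additional tissue is modulated by the same breaths. It may change the peak's height without changing its frequency, so run length follows from the ordinary rule that resolution is the reciprocal of duration.

1. Keep the slabs as drafted.
2. Record at least 100 seconds, or 400 lines, at steady state.
3. Compare the spectral peak with the belt's over the same interval.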